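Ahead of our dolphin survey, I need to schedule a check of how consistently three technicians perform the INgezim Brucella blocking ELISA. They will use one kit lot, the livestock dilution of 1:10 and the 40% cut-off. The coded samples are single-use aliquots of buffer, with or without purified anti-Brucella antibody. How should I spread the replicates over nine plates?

The obvious worry is that reagent batches will masquerade as differences between people, but everyone shares one lot.

I look longer at the livestock settings in a dolphin project. When a positive means reduced binding, other constituents of an unfamiliar sample can imitate the target. Dolphin serum gives false positives in this kit at 1:10, probably by blocking nonspecifically or cross-reacting, and is provisionally tested at 1:20. If my negatives hovered near the cut-off for that reason, I might blame the technicians for conflicting calls.

However, that requires dolphin serum in the well, and these aliquots contain none. The dilution can stay as written. Each technician will run one plate on each of three days, with every sample in duplicate and the kit controls on each plate. I'll then compare the variation between wells, between days and between people.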